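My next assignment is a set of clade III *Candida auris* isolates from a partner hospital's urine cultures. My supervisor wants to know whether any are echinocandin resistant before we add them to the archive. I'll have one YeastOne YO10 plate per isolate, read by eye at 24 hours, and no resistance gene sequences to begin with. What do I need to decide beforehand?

I need a rule for caspofungin rows that stay pink throughout. In clade I, about a third of *FKS1* wild types falsely read resistant that way, and mutants can look identical. Clade III might do likewise, so I'll watch for it. I'll read such rows where growth falls by about half against the drug-free well. On every plate, I'll also read anidulafungin and micafungin by color, flagging either above 0.25 mg/L. These steps aren't established for clade III, so I'll have all-pink and flagged isolates sequenced before labeling them.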